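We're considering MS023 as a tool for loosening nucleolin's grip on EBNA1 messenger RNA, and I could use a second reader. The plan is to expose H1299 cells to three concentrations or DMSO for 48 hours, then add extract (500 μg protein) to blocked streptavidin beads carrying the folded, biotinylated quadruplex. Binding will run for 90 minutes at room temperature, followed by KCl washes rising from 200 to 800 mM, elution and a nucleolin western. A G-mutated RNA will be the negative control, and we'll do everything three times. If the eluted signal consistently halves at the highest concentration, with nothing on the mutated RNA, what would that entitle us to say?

MS023 inhibits type I arginine methyltransferases, which modify nucleolin's RNA-binding RGG tail. Could the beads simply be seeing less nucleolin? Its share of your fixed 500 μg would have to fall by roughly half. That is unlikely for such an abundant, stable protein, since slower growth is largely offset by matching total protein, and ordinary input lanes will confirm it. The blank mutated RNA argues against nonspecific sticking.

You could say that MS023 treatment roughly halves nucleolin's salt-resistant association with the EBNA1 quadruplex in extracts. That supports using it as your tool and is consistent with type I methylation, of nucleolin or a partner, promoting the interaction.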